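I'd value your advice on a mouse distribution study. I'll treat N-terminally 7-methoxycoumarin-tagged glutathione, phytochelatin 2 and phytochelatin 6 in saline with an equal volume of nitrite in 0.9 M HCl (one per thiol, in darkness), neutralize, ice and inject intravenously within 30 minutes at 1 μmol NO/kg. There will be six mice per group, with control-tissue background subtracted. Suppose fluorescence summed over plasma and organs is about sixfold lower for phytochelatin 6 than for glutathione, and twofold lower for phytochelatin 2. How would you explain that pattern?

I'd start by working out how much fluorophore each mouse receives. You are matching doses by NO, but the fluorescence comes from the coumarin, and there is one coumarin per peptide. Glutathione has one thiol, phytochelatin 2 has two and phytochelatin 6 has six. At one NO per thiol, 1 μmol NO/kg means 1 μmol/kg of tagged glutathione, 0.5 μmol/kg of phytochelatin 2 and about 0.17 μmol/kg of phytochelatin 6. Those are already your twofold and sixfold differences.

That arithmetic assumes the thiols are nitrosated, so could the tag get in the way? It sits on the N-terminal amine of the γ-glutamyl residue, several bonds from the nearest sulfur, and leaves the thiols free. These are small, flexible peptides, and acidified nitrite nitrosates accessible thiols rapidly and nearly quantitatively, so I see little room for hindrance. Darkness, ice and prompt injection also limit subsequent loss. Besides, if you calculate the dose from the nitrite added, a lower yield would not change the amount of tag injected. If you dose from measured nitrosothiol, a shortfall shared by all three would leave the ratios intact. The tag doesn't alter the explanation.

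Summing over plasma and organs then gives a rough measure of how much label you recovered. Since that tracks the amount injected, a similar fraction of each dose is present in the sampled compartments, and there is no need to invoke faster clearance or poorer uptake of the longer peptides. To compare their distribution, express each tissue's signal as a percentage of the injected fluorescence per gram. As a quick equivalent, multiply the phytochelatin 2 values by two and the phytochelatin 6 values by six, and the totals should come out about equal.

The pattern reflects your dosing: equal NO delivers half as much labelled phytochelatin 2, and a sixth as much phytochelatin 6, as glutathione.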